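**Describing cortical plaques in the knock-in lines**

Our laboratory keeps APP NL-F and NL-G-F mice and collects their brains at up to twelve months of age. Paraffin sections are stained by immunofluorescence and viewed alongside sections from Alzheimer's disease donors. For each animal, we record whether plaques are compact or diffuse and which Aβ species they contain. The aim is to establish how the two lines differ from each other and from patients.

1. **Fix in Bouin's fluid.** Combine saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. This choice matters most. With 4% paraformaldehyde (PFA) and later formic acid, mouse plaques can appear loose and Aβ38 can smear or vanish, although human plaques withstand similar treatment. Buffered formalin is probably no safer. Keep picric acid wet, as it is explosive when dry.

2. **Perfuse with saline or PBS and immerse immediately for one day.** Twenty tissue volumes at room temperature is a conventional start. Take samples for nucleic acids separately, because the acidic fluid compromises them.

3. **Place one hemisphere in PFA for a few mice of each line.** Using the same brain separates the effect of fixative from differences between animals.

4. **Process all blocks alike.** Allow one hour each in 70%, 80% and 90% ethanol, three absolute ethanols and three xylenes. Embed and section at about 6 µm. Uniform handling keeps the pairs comparable.

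5. **Dewax and apply 98% formic acid for four minutes.** Do not substitute citrate autoclaving, which reveals little Aβ42 in NL-G-F tissue and does not cure the Aβ38 haze left after PFA.

6. **Stain for N-terminal Aβ, and double-label Aβ38 with Aβ42.** Aβ42 is largely indifferent to fixative and cannot expose the fault on its own.

7. **Run thioflavin S on adjacent sections without formic acid.** This checks dense cores independently of retrieval.

8. **Compare plaque borders and Aβ38 between hemispheres at fixed imaging settings.** A feature that shifts with fixative must not be credited to genotype or species.

9. **Flag cases with only PFA blocks.** Record diffuseness or missing Aβ38 as possibly artefactual. Such blocks cannot show that mice make looser plaques than patients.

This procedure rests on qualitative immunofluorescence in these two lines at 4 to 12 months, and its mechanism is unsettled. Pilot it before extending it to other models or antigens.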